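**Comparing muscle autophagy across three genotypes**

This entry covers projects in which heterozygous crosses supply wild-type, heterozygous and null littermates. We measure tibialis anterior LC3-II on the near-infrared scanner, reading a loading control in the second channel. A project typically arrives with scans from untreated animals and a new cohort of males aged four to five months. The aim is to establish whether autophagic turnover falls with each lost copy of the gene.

The existing scans all come from muscle in which clearance was still running. However precise the scanner, measuring flux requires a block that demonstrably makes LC3-II accumulate.

1. Pilot colchicine against vehicle in fed wild types, following steps 4 and 5. It usually raises LC3-II without fasting, but findings differ among laboratories, so verify this in your colony.
2. Size the groups from the pilot's variance. Five mice per group detects only large effects, and heterozygotes may differ subtly.
3. Assign fed vehicle and fed colchicine groups to all three genotypes, because each needs its own baseline. Add matching groups fasted during treatment if the pilot was flat or you are studying induced flux. Fasting stimulates autophagy while clearance is restricted. Obtain explicit approval first, since 48 hours can remove roughly 20% of body weight and reach humane endpoints. Provide water, monitor closely, and pilot the shortest fast that gives accumulation. Frail nulls may not tolerate it.
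4. Give 0.4 mg/kg colchicine or vehicle intraperitoneally at 0 and 24 hours, and dissect at 48 hours. Never answer a weak response with more drug, because 0.6 mg/kg can cause deaths.
5. Run all genotypes together and normalize to the loading control, so that membrane differences cannot mimic gene dosage. Load generously, for example 100 µg per lane.
6. Calculate flux for each genotype and diet as mean LC3-II with colchicine minus mean LC3-II with vehicle. Test the genotype-by-colchicine interaction within each diet, since this compares the increases directly.
7. Inspect wild types on each diet as positive controls. If fed ones show no rise, record basal flux as unresolved, because fasted results address only induced flux. Myotubes given 200 nM bafilomycin A1 for 3.5 hours may expose a missed basal difference.
8. Support any difference with vesicle counts from electron micrographs, and check transcription through LC3 mRNA. Do not depend on p62 alone, as fasting can raise it.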